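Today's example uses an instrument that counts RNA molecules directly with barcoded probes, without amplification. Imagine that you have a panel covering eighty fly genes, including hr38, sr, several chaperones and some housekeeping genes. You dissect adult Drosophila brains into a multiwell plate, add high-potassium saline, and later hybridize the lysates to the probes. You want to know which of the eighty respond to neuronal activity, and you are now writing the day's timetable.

The most important entry on that timetable is the lysis, and it belongs about 90 minutes after the potassium goes in. You may be tempted to write 60, as people do for optogenetic or thermogenetic firing. But KCl brings these genes up more slowly. We do not know why, and dissection alone does not explain it. Stop at an hour and your markers will have roughly doubled at best guess, while most of what has risen will be stress genes. Your counter cannot count transcripts that the brain has yet to make.

So let us build the experiment. First, ask whether you need a very large response. If so, stimulate living flies optogenetically and collect them an hour later. Otherwise, bring the saline to 85–90 mM KCl, lower the NaCl to match, leave the brains in it for the whole 90 minutes, and lyse without delay.

Next, give yourself two controls. Some brains go straight from dissection to lysis, and others wait in ordinary saline as long as the treated ones. Without that second group, you cannot separate potassium from the stress of lying in a well.

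If you can afford more wells, stop them at 60, 90 and 120 minutes, because the evidence here is slim and the response may keep climbing. Pick the first time at which the markers stand clear of controls and stress genes no longer dominate.

Before using an expensive cartridge, check hr38 by qPCR. Take log2 of the fold change to get the cycle shift, so twofold is one cycle and eightfold is three, and set that against your replicate scatter.

Then read the counts. High chaperones with feeble hr38 and sr should make you suspect an early harvest before you blame the depolarization. Confirm your hits with another stimulus, since many will not carry over. Finally, remember that this is guidance for whole fly brain mRNA. Mammalian cultures, nascent RNA and particular cell types need their own checks.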